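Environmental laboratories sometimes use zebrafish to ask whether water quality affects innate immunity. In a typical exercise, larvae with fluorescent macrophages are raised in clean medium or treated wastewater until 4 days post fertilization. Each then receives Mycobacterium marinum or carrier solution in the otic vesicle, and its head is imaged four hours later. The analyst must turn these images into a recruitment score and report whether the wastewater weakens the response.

The score should cover the vesicle and a rim of tissue around it. In four-day larvae, responding macrophages tend to accumulate outside the ear, entering less readily than they do a day earlier. Scoring only the cavity can make even clean-water controls look unresponsive, leaving little room to detect suppression.

Establish the rim in a pilot with clean-water larvae. Plot macrophage density outward from the wall after bacterial and carrier injections, and place the outer edge where the profiles converge. Apply that width unchanged to all groups.

Tally cavity and rim separately and add them. Within each water treatment, subtract the mean carrier total from the mean infected total, then compare these net scores. Each treatment needs its own carrier group because exposure might alter resident cell numbers or the response to the needle.

Support for the age effect is qualitative, and no standard rim width exists. Verify the region by filming several larvae, and see whether modest changes in width alter the verdict. A laboratory that needs a cavity-only score should inject at three days.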